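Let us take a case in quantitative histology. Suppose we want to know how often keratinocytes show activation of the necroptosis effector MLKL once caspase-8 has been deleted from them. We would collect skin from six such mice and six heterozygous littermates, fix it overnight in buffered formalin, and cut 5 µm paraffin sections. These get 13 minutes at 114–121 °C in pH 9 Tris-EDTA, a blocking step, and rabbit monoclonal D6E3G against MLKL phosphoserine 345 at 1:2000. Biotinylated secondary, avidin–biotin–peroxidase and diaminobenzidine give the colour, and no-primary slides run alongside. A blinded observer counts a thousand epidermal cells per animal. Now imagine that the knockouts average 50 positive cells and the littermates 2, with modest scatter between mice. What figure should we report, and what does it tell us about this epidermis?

The detail to notice is that our antibody targets phosphoserine 345, the site that RIPK3 phosphorylates to activate mouse MLKL. We might wonder whether it also binds the unphosphorylated protein, something the no-primary slides cannot tell us. To explain our counts, though, such binding would have to pick out a small minority of cells, whereas keratinocytes express MLKL broadly. Inflammation can raise MLKL levels in knockout skin, but we would then expect staining across stretches of epidermis, and here 95% of cells remain negative. We are also using a well-characterized phosphospecific monoclonal at high dilution, and removing caspase-8 releases precisely the brake on this phosphorylation. We can reasonably read the brown cells as containing activated MLKL.

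We therefore report that about 5% of epidermal cells are phospho-MLKL positive in the knockouts, against 0.2% in the littermates, a roughly 25-fold increase. We give the spread between animals and compare six mice with six, since the mouse is our independent unit. The fold change is the less precise figure, because it rests on only about two cells per control.

This tells us that caspase-8 normally keeps MLKL activation rare in the epidermis, and that without it about one cell in twenty has engaged the necroptotic machinery at the moment of sampling. As dying cells are cleared or shed, the fraction that activates MLKL over time may be considerably larger.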